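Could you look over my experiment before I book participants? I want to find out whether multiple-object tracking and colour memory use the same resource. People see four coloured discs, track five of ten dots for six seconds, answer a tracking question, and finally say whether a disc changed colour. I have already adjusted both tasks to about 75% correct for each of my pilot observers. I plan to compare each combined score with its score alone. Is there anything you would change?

Change the timing. Your colours must survive the whole tracking task, which people may prioritise, so memory can take the loss while tracking looks falsely independent. Calibrating and asking about tracking first won't protect you.

Show the colours and target rings together for about 1.2 seconds. Remove the rings and whiten the discs during motion. Then stop the dots, ring one and restore the colours simultaneously, changing one colour on half the trials. Only then ask one randomly chosen question. Compare each task with single-task blocks using identical displays.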